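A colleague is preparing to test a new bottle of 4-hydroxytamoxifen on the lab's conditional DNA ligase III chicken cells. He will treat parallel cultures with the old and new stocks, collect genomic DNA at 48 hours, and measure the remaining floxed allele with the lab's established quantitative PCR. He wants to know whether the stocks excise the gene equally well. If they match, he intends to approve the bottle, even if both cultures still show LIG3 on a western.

Review: The plan is sound. A lingering LIG3 band causes mistakes when it is used to time repair measurements, because extract ligation in these cells collapses by days 2 to 3, ahead of the band. That pattern varies between labs and is worth checking when scheduling repair work.

Here the endpoint is excision, measured directly in genomic DNA. Leftover protein, whether functional or not, has no bearing on the allele count. He should run the PCR as planned and approve the new bottle if excision matches the old stock.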